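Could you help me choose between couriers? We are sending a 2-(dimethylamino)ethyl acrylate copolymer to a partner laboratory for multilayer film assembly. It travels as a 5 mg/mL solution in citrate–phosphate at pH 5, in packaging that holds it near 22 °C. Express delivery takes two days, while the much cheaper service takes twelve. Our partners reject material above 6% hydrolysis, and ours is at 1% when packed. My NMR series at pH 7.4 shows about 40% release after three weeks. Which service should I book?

Book express for now. Your budget is B = −ln(0.94) + ln(0.99) = 0.052. A reasonable starting estimate for the initial rate at pH 5 is 0.016 per day, which allows about three days.

Twelve days would look comfortable if you averaged your three-week result and divided by ten for each pH unit. Both steps flatter the polymer. Mild acid gives something like a sevenfold reduction in the early rate and a twentyfold reduction in the later one, where that rule predicts 250-fold. Loss is also fastest at the start, which an average conceals.

To see whether the cheap service could qualify, keep a sample under shipping conditions. Measure its released fraction x by NMR at once, repeatedly through the first day, and daily to day twelve, verifying the pH. Fit two lines to −ln(1 − x), with slopes k1 and k2 meeting at time t1, probably near one day. Taking upper confidence bounds on both rates, switch only if k1·t1 + k2(12 − t1) stays below 0.052 and a second batch passes after the full journey time.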